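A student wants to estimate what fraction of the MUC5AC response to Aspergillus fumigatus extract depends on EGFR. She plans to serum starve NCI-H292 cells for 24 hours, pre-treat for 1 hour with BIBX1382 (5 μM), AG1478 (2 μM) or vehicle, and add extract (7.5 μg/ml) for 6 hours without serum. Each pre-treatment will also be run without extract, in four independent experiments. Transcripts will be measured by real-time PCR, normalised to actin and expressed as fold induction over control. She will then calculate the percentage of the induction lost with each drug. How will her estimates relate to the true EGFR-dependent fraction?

Let's follow the signal from extract to receptor to transcript. The extract can act through EGFR or around it, and an hour with these doses in serum-free medium should close the EGFR route almost completely. Could the drugs close other routes too? Micromolar doses can touch related kinases, including ErbB2, but that largely signals with EGFR here. To inflate our estimate substantially, both compounds would have to block a separate pathway carrying much of the response. That is unlikely, particularly as EGFR is a well-established driver of MUC5AC in these cells, and agreement between the drugs would be reassuring.

Next, the new transcripts join a basal pool, which the inhibitors may also lower. Her drug-only wells measure that, so we can subtract it. Finally, we divide by actin, which should change little in six hours. Secretion of mucin protein loses us nothing, because we are counting RNA.

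Her estimates should therefore approximate the true EGFR-dependent fraction of the six-hour transcript response. We express everything against the same untreated vehicle control and compare the extract-induced increments. For example, a rise from 1 to 5 with vehicle and from 0.5 to 1.5 with drug means that 75% of the induction was lost.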